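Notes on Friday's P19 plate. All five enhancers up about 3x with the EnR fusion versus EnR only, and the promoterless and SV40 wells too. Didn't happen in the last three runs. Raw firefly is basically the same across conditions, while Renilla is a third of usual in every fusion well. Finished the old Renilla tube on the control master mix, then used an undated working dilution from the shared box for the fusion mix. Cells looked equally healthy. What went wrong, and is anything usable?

The undated Renilla dilution was almost certainly weak or a different plasmid. A third of the Renilla with unchanged firefly explains the whole 3x, including the promoterless and SV40 wells. The fusion could suppress Renilla, but it didn't in the last three runs.

Friday's fusion/control ratios are unusable, and I shouldn't rescale them. The control wells are fine, as are comparisons within the fusion set. Raw firefly suggests no fusion effect, but only provisionally.

1. I'll pull the suspect tube and make a measured, dated dilution from verified stock.
2. I'll repeat with Renilla in one common mix, split before adding effectors.
3. I'll add a few EnR-only wells using the suspect dilution. Low Renilla there confirms the cause. If fresh Renilla also drops with the fusion, I'll check that prep and titrate it down.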